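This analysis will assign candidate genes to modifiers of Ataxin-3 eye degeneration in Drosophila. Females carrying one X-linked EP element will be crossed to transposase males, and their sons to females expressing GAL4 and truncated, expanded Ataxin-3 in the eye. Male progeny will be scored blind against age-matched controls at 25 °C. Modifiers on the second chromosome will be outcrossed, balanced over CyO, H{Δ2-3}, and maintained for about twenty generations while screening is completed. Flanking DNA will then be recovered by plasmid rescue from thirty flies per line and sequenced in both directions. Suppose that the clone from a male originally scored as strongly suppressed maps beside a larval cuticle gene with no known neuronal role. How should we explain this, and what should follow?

The cuticle gene should not be assigned as the modifier, because the rescued insertion may well not be the one that suppressed degeneration in the original male. The line must be stabilised, retested and remapped first.

Could mobilisation have left another insertion or mutation responsible for the phenotype? After a single round followed by removal of transposase, that would be an occasional problem, largely handled by outcrossing. Here, however, the balancer CyO, H{Δ2-3} itself supplies transposase. The EP element will be free to excise, duplicate and hop in each of about twenty generations, sometimes leaving deletions behind. Each stock is likely to become a mixture, and one clone from thirty pooled flies may represent any insertion in it. Sequencing in both directions confirms where that clone came from, but cannot connect it to a phenotype scored twenty generations earlier.

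We will therefore balance new modifiers over ordinary CyO, select against transposase immediately, and freeze flies for early mapping. For any line already kept over the transposase balancer, we will cross it out, establish several sublines from single chromosomes, and both retest suppression and map insertions in each. The original suppressor may have been lost. The cuticle gene becomes a candidate only if a stable, single insertion beside it still suppresses, and should be accepted if precise excision removes suppression and an independent UAS transgene reproduces it.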